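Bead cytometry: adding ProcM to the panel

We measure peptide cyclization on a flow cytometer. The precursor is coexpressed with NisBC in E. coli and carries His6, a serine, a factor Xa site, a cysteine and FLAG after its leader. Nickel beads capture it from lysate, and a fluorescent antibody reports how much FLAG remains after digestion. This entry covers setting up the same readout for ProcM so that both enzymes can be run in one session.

FLAG sits beside the ring-forming cysteine, so ProcM must handle that highly charged, acidic tag as part of its substrate. A core that NisBC cyclizes well can remain linear with ProcM, even behind the correct leader.

1. Replace FLAG with HA when you install the ProcM leader, and keep His6. The more neutral tag can restore cyclization.
2. Run a FLAG version alongside it. Evidence for the tag preference is narrow, and charge is only the suspected cause.
3. Split each bead sample for digestion and mock digestion, wash, and stain with the matching antibody. Calculate percent resistance as 100 × digested fluorescence / mock fluorescence, because raw brightness differs between antibodies.
4. Omit ProcM, and separately change each ring residue to alanine, to establish background. Also try threonine in place of serine, since reduced but persistent resistance supports enzymatic closure.
5. If resistance stays at background, exchange any remaining charged tags before altering the ring. Then test a natural substrate for loss of 18 Da per dehydration, which shows whether the enzyme is active.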